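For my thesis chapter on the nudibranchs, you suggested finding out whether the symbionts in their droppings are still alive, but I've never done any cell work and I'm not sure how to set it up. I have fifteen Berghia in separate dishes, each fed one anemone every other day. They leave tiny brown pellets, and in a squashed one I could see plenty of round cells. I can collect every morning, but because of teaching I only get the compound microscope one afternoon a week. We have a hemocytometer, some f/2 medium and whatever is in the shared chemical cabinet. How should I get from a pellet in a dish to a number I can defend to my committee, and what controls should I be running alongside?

I'd fix pellets each morning, stain with trypan blue on your microscope afternoon, and back that with a growth test in f/2. Symbionts fixed alive in formalin can still exclude trypan during brief staining, while already dead ones turn blue. This isn't widely validated, so check it with the controls below.

Move the slugs to clean dishes once they've eaten and collect next morning. Rinse each slug's pellets in filtered seawater, fix in about 100 µL of 10% formalin in seawater, and refrigerate. On counting day, break them up with a microtube pestle, handling formalin with gloves in the hood. Add two parts 0.4% trypan blue to three parts suspension, wait five minutes, and load the hemocytometer. At 400×, score 200 cells per slug as brown or blue, tallying shrunken or degraded ones separately, and report the percentage brown. Symbionts are round and roughly 10 µm across, whereas stinging capsules are elongated and clear. If cells are sparse or the dye precipitates in seawater, spin for five minutes at 1,000 g and resuspend in a little saline before staining.

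Run three controls each session, fixed and stored like the pellets. Symbionts freshly isolated from a food anemone should be mostly unstained, showing that your handling and storage are gentle. A portion heated at 80 °C for 20 minutes before fixing should be nearly all blue, and an equal mix of the two should read halfway between them. Heat one pellet sample too, to check that mucus isn't blocking the dye. If the controls don't separate, use that morning's unfixed pellets with 0.05% Evans blue for 15 minutes.

Excluding dye only shows that membranes are intact, so put some unfixed pellets, washed and dispersed, into f/2 at about 25 °C under gentle light on a 12 hour cycle. Check weekly for a month for swimming cells and rising counts, with fresh anemone symbionts and heated cells alongside. Look early in the light period if you can, when they swim most. Growth is strong evidence of life, but failure is inconclusive because some symbionts culture poorly.

Spend the first afternoon practising on controls fixed a week earlier, then measure five slugs a week with coded tubes. Report the mean and 95% confidence interval across the fifteen slugs, since the animal is your replicate.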